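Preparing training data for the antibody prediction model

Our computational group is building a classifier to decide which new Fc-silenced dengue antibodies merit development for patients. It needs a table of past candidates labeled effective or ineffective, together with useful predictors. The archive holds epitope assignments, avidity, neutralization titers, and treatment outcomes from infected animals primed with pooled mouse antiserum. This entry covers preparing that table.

Every archived outcome was obtained against mouse antiserum. A classifier trained on those labels could learn to reject antibodies that would protect against human enhancing serum.

1. Record the enhancer beside each outcome, because protection depends partly on the competing antibodies.
2. Obtain sera from at least two people after primary infection with a nonchallenge serotype. Keep them separate so that donor differences remain visible.
3. Pilot each serum in mice, since doses vary, and retest the candidates. Include nonbinding, known protective, and nonimmune-serum controls to establish that each run worked.
4. Assign labels from these human-serum outcomes. This matters most, since better predictors cannot repair misleading labels.
5. Add relative infection as a predictor. Using K562 cells and each serum's peak enhancing dilution, divide percent infected with 1,000 ng/mL candidate by percent infected without it. Neutralization and avidity mainly track protection within an epitope class.
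6. Check predictions on held-out antibodies and donors, because support for this predictor is sparse. Describe the output as protection in mice, since its relation to patient outcomes is unknown.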